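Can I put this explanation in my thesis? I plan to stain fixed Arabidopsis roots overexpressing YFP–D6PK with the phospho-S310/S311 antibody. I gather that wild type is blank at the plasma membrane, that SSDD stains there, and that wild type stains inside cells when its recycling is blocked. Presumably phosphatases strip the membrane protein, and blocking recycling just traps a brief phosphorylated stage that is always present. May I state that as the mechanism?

No, offer it as a hypothesis. You can state the pattern firmly: SSDD stains at the membrane, wild type does not, and internalized wild type stains after brefeldin A. Phosphatase involvement is unproven, and the phosphorylation could arise during treatment.

Use 10 µM brefeldin A for 30 minutes, with mock and treated knockout controls. Then blot membrane and soluble fractions, prepared with phosphatase inhibitors, for phosphosite and tag. Claim a pre-existing pool only if a phosphatase-sensitive band appears without the drug, and keep the membrane phosphatases in your discussion section.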